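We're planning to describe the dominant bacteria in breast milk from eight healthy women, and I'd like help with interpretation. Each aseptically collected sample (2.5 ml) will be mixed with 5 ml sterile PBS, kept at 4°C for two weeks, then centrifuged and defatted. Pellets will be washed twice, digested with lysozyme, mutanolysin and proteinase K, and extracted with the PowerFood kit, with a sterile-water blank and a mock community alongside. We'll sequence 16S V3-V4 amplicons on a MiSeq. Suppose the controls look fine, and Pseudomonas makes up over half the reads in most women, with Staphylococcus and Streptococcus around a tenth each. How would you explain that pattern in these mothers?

The step I would look at first is the two weeks in the fridge. PBS preserves nothing here: it gives you threefold-diluted milk at near-neutral pH, still rich in protein and fat, with its antimicrobial factors diluted. Many Pseudomonas species grow well at 4°C and are classic spoilers of refrigerated milk, whereas staphylococci and streptococci barely grow at that temperature.

The likely effect is large. At a rough doubling time of 8 to 24 hours, two weeks allows 14 or more doublings, or upwards of ten-thousandfold growth until nutrients run out. Fresh milk often holds only around a thousand culturable bacteria per millilitre, so a few Pseudomonas cells from skin, a pump or the milk itself could take over. Aseptic collection would not prevent that.

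Reagent contamination is another fair suspect, because Pseudomonas often appears in low-biomass extractions, but your clean blank argues against it. Neither control tests storage, however. Water offers almost nothing to grow on, and a mock community added at extraction never experiences those two weeks. Discarding the fat and incompletely lysing Gram-positive cells could also shift proportions, but your enzyme treatment and good mock result make that a much smaller concern.

I would therefore explain the pattern as Pseudomonas overgrowth during storage, and would not attribute it to these mothers. Staphylococcus and Streptococcus were probably much more prominent at collection, although you cannot reliably recover the original proportions by deleting the Pseudomonas reads. Freeze the milk promptly at −80°C, or pellet it within hours and freeze the pellets, and carry a PBS blank through the whole process. To confirm the cause, split a few fresh samples between immediate freezing and your two-week hold, then compare profiles and 16S qPCR. I would expect both total copies and the Pseudomonas share to rise sharply in the refrigerated halves.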